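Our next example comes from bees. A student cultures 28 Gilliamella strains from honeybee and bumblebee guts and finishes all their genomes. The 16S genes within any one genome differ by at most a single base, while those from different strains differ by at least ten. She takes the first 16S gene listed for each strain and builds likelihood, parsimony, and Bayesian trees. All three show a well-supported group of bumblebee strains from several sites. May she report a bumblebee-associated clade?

When would taking the first gene get her into trouble? It would if genomes held copies so divergent that sequences clustered by copy type. Her clade might then reflect which copy she happened to pick, and she would have to classify every sequence and examine one type at a time. But look at the distances. Copies within a strain are one base apart at most, far closer than any two strains. Any copy represents its strain equally well. Her ordinary analysis stands, and she can report the clade.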